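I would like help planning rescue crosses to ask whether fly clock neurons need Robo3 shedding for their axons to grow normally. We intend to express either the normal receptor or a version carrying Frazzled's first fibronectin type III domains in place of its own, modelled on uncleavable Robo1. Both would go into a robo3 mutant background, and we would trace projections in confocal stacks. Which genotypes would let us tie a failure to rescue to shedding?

Validate the receptor in cultured cells before arranging any crosses, and start from a different design. Although the Frazzled exchange protects Robo1, it does not alter Robo3's cleavage pattern in culture. It does abolish detectable association with the receptor phosphatase RPTP69d, which is probably why that partner no longer boosts the receptor's surface level. Your genotypes could not separate those defects from an effect of shedding.

I would first try locating the cut by mass spectrometry of the new terminus, then altering a few nearby residues while sparing the native fibronectin domains as far as possible. Transfect each variant beside wild type, both alone and with RPTP69d. Blot cells and medium for fragments, test whether RPTP69d co-precipitates, and calculate the surface fraction as biotinylated Robo3 divided by input Robo3.

Build the rescue around a variant only if it sheds less, still binds and still gains surface expression with RPTP69d, and confirm reduced cleavage in fly brains. Without such a variant, do not read failed rescue as a requirement for shedding.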